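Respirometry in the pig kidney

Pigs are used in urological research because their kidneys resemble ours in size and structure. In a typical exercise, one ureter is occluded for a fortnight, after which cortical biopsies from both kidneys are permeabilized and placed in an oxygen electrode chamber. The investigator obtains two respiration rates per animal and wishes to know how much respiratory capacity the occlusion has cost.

Answering this requires sham-operated pigs. The draining kidney carries extra work and receives circulating injury signals, so matching rates may mean that both organs are impaired. Contralateral impairment can be substantial in mice, and its extent in pigs must be checked.

Assay biopsies from time-matched shams alongside the others, and estimate the cost as sham minus obstructed. Also report sham minus contralateral and the paired difference between sides, each with a confidence interval. Accept the draining kidney as normal only when its interval against sham excludes a meaningful change. Without shams, any shared loss remains invisible.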